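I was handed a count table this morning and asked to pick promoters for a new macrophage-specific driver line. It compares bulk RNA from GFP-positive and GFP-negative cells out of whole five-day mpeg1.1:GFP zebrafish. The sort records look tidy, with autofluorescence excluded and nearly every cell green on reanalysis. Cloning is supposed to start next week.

A quick enrichment ranking could have me building a metaphocyte driver. Those cells express *mpeg1.1* even this early, as do neutrophils and the NK-like and dendritic-like populations. They are truly green, so neither the gates nor the reanalysis tells me which cells are macrophages.

I need separate evidence of who expresses each candidate. I'll request single-cell sequencing of the same sort, identify macrophages with markers including *mfap4*, and distinguish the *cldnh*, *mpx*, *eomesa* and *flt3* clusters. Then I'll sum counts by population and replicate, and clone only promoters of genes restricted to macrophages.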